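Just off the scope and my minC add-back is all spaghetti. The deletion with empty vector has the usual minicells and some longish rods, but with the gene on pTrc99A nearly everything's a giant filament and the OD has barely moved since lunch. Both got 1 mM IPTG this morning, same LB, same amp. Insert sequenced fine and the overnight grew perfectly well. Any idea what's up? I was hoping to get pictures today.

You've almost certainly overinduced MinC. It inhibits FtsZ assembly, and in excess it blocks division at midcell as well as at the poles. With pTrc99A, 1 mM IPTG gives far more than the native level, which fits the healthy overnight and the ordinary deletion phenotype in your empty vector control.

For pictures today, dilute the uninduced overnight about 1:100 into warm LB with amp and no IPTG, since the trc promoter is leaky enough that it may complement on its own. Set up 5, 10 and 25 µM IPTG alongside it, plus a tube with 0.2% glucose and no IPTG to reduce the leak. Restart the empty vector control too, and wild type if you have it growing. At 37 °C you should reach an OD600 of 0.3 to 0.4 in roughly two hours. I wouldn't spend the afternoon washing out the filaments, because recovery will be slow and uneven.

While those grow, put a drop of the overnight on the scope. Rods with few minicells compared with the empty vector overnight would suggest that leak is enough. Stationary cells are short anyway, so take your real pictures in log phase, ideally on 1% agarose pads.

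You want the lowest induction that gives normal lengths and almost no minicells. Polar septa and minicells mean too little MinC, while long, smooth filaments without constrictions mean too much. Length alone can mislead you because both directions give long cells, so score septum position too, in a couple of hundred cells per condition.

If even the glucose culture filaments, move minC to a lower copy vector or a tighter one such as pBAD33. If instead you go straight from minicells to filaments with no rescue in between, check whether your deletion is polar on minD and minE, since MinC needs both to act at the poles. In that case, complement with the whole minCDE operon at low copy.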